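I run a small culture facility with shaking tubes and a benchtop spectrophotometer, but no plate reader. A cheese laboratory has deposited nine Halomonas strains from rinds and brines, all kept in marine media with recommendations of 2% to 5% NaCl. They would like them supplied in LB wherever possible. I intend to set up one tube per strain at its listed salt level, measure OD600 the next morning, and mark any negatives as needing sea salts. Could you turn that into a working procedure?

The most important change is the salt. A Halomonas strain's requirement depends on the base medium and is often higher in LB, so your design could assign sea salts to strains that need only more NaCl. Expect 8% NaCl to recover something like three in four low-salt strains that fail at their listed level.

1. Make your main broth with 10 g tryptone, 5 g yeast extract and 80 g total NaCl per litre, and use it for all nine. Make a fallback with 20 g total NaCl. If your powder already supplies 10 g per litre, add 70 g and 10 g respectively.
2. Preculture each strain in both broths, with a tube of its original medium to check viability. Shake at 28 °C or 37 °C, whichever is closer to its recommended or isolation temperature.
3. Give frozen inocula 14 days before calling them negative. A morning reading would miss slow starters.
4. Dilute the precultures to OD600 0.05 in replicate tubes of the same broth. Zero the instrument separately for each medium and salt level, and read until stationary phase, usually two to six days.
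5. Take the growth rate from the slope of ln(OD600) against time over at least two hours of exponential growth. Choose each strain's salt level using both rate and maximum OD600, without assuming that close relatives will agree.
6. Confirm any rescue by subculturing in the same broth, and label cultures with both medium and NaCl concentration.
7. Try the listed concentration for anything that fails in both broths. If that also fails, supply it in its original medium. Write "needs sea salts" only if adding them restores growth.

Support for these starting points comes mainly from microplates, so let your own tube readings decide. Tell the depositor that growth in LB may be slower or thinner than they are used to.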